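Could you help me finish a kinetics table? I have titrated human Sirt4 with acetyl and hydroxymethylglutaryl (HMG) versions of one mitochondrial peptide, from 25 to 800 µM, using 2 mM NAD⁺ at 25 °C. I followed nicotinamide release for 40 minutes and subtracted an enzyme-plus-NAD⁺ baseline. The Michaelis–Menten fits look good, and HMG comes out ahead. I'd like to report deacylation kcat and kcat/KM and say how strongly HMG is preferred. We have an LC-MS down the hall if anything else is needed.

Book the LC-MS, because your HMG constants probably overstate deacylation by a factor of about 2.5. Besides being deacylated, that peptide prompts Sirt4 to hydrolyze NAD⁺ with the acyl group left in place. Both routes release nicotinamide. Your baseline has no peptide to set off the second route, and a good fit cannot tell the two apart. Here is what I would do.

1. Run both substrates again exactly as before, including the baseline, and collect nicotinamide readings and peptide samples together. Cover low, middle and high peptide concentrations.
2. Withdraw samples at 0, 20 and 40 minutes, quenching each in one volume of 0.5% trifluoroacetic acid.
3. Quantify the modified and free peptide using standards for each, since they may ionize differently. Remember the dilution from quenching.
4. Divide the deacylated peptide formed by the baseline-subtracted nicotinamide for the same interval. This is your coupling fraction, f, and each substrate needs its own.
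5. Make sure the substrate that disappears turns up as product. Expect f around 1 for acetyl. If that is low too, troubleshoot your calibration and peptide recovery before interpreting HMG.
6. See whether f is constant across your times and concentrations. If so, multiply kcat and kcat/KM by it, leaving KM unchanged. If it drifts, fit directly measured product rates instead.
7. Recalculate the preference from the corrected efficiencies. Before comparing with published constants, find out whether those were corrected too.

While you wait for instrument time, pencil in 0.4 for HMG and 1 for acetyl. An apparent fivefold preference would shrink to about twofold, and anything below about 2.5-fold would reverse. The evidence behind 0.4 is limited, and your sequence or conditions may give another value, so base the final table on your own measurements and list f beside each entry.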